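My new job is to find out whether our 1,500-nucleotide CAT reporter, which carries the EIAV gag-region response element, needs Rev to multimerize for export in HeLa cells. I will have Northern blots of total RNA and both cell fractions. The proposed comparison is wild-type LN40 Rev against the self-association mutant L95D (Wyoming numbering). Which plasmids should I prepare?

I should prepare E109K (LN40 numbering) as my test mutant, because it localizes normally. In human lines, plain L95D loses nuclear localization too and fails even on mat, a short transcript that tolerates weak multimerization. An empty cytoplasmic lane could therefore fool me.

E109K does worse on longer RNAs, with no fixed cutoff, so I need to blot this very reporter. I'll run it and mat with E109K, wild type and no Rev. I'll call it dependent if its export deficit against wild type clearly exceeds any on mat.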